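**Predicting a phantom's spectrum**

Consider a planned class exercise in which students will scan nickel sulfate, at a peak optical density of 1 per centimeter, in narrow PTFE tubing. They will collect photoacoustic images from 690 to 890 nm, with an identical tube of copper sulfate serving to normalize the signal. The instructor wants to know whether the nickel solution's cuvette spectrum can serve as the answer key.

It can. A cuvette spectrum becomes a poor prediction when such tubing holds indocyanine green, which appears as a ring with its bands evened out and moved roughly 20 nm redward. These students are measuring nickel sulfate, which gives a more uniform disc and follows its cuvette spectrum under these conditions.

Have them subtract the background from each tube's mean signal. At every wavelength, they should divide nickel's signal by copper's and multiply by copper's cuvette absorbance. Grade the resulting curves against the nickel cuvette spectrum, as planned.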